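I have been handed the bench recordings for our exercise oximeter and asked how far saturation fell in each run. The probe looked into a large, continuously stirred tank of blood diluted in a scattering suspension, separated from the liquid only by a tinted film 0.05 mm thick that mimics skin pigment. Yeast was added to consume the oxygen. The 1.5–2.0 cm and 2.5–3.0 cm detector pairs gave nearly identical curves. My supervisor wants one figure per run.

My usual approach would be to confirm that the pairs agree and report their fall as belonging to the material underneath. On a person's thigh, that reasoning has a flaw. Millimetres of fat lie within the volume that both pairs sample, and fat desaturates less than muscle, so both can understate the fall together. There I would plot each person's fall against adipose thickness and compare total hemoglobin between pairs.

Does anything in this tank play the part of fat? The liquid is stirred, so it has no separate upper layer with its own saturation. The only covering is 0.05 mm of film. It takes up a negligible share of the sampled volume and dims each detector by about the same factor. That moves the intercept of log amplitude against distance while leaving the slope, which the instrument uses, almost unchanged. Nothing here can dilute the response as fat would, so I can do the ordinary analysis.

1. I will inspect the raw signals for clipping, bubbles and loss of contact, and discard affected stretches.
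2. For each pair, I will sum oxygenated and deoxygenated hemoglobin, HbT = HbO + HbR, and calculate saturation as 100 × HbO/HbT.
3. I will average a stable window before the decline and another at the final plateau, using the same windows for both pairs.
4. I will subtract the final value from the initial value to obtain each pair's fall in percentage points.
5. I will average those two falls for the requested figure, and list their difference alongside it as a measure of consistency.
6. I will summarize the spread across runs to show repeatability.

I can report these figures as the measured saturation falls of the liquid, with no thickness analysis. My note to my supervisor will specify that they describe a uniform suspension behind a thin film.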